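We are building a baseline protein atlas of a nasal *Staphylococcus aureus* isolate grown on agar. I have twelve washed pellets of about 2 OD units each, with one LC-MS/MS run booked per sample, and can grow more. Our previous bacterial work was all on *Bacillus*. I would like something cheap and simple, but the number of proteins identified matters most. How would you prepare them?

Break the cells by bead-beating, which matters far more than buffer choice. The tempting shortcut, five minutes in neat trifluoroacetic acid at 55 °C, suits *Bacillus* but could cut your peptide identifications about threefold, even with total killing and unremarkable protein yields.

1. Heat each pellet at 95 °C for 10 minutes in 500 µL of 2% SDS.
2. Add 0.1 mm silica beads and beat three times for 45 seconds at 6.5 m/s, allowing 90-second breaks.
3. Clarify at 10,000 × g for 5 minutes, and confirm inactivation independently.
4. Capture 20 µg of supernatant protein on 150 µg of SP3 beads in 70% ethanol. Rinse three times in 80% ethanol, then once in acetonitrile.
5. Reduce, alkylate and incubate with trypsin (1:50, 37 °C, overnight).

Little is known about how the acid's shortfall varies with strain or growth phase. Should you still want it, first test both routes in triplicate on one extra culture, keeping peptide loads and acquisition equal and match-between-runs off. Switch only if peptide identifications hold up.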